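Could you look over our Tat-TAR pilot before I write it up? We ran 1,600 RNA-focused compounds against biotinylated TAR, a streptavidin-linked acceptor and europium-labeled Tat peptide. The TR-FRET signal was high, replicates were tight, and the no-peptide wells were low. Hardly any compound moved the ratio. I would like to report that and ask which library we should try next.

Reporting these compounds as inactive could discard real inhibitors. Streptavidin on either Tat or TAR can generate strong signal that is largely nonspecific and hard to displace.

First, add a tenfold excess of unlabeled Tat, using arginine-substituted Tat as a negative control. Separately, substitute labeled bulge-deleted TAR or labeled mutant peptide. Wild-type competitor and both substitutions should sharply lower the 665/615 nm ratio. Otherwise, rebuild with FLAG-Tat, europium anti-FLAG and short Cy5-TAR. Once that dimmer format passes these checks, rescreen the library you already own.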